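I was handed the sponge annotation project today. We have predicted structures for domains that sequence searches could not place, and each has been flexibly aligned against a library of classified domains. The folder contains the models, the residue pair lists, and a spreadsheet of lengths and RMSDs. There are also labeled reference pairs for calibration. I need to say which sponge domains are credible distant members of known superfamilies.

Most people would start by sorting the spreadsheet for long alignments with small RMSDs. But those RMSDs were measured after the fragments had been moved individually. Helices and hairpins turn up everywhere, so an unrelated library entry can be bent into a convincing hit. Raising the bend penalty would not cure that. I need a number that still reflects overall arrangement.

I'll keep the pair lists, preferably from before any distance-based extension, and pull their Cα positions from the untouched models. For each hit, I'll center both sets, fit one Kabsch rotation R, and calculate √(Σ‖aᵢ − Rbᵢ‖²/N) over all N matches. Trimming must be off, since the misfits are evidence.

Then I'll rank by RMSD − mN, lowest first, choosing the slope and cutoff on reference pairs rescored the same way.

I don't know how much this helps with predicted structures, so I'll compare both RMSDs at matched sensitivity on withheld superfamilies. I'll also inspect hinged proteins, which could be unfairly rejected, and keep assignments tentative where unrelated superfamilies share a fold.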